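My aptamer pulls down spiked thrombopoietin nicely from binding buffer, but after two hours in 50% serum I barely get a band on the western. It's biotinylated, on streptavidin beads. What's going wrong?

Most likely serum nucleases are degrading the aptamer, especially if it's unmodified or has a 5′ biotin and a free 3′ end. Shorten the incubation to 30 minutes at 4°C. For a lasting fix, use 3′ biotin-TEG or add a 3′ inverted dT, though RNA will need internal 2′ protection too. EDTA at 5 mM protects DNA, provided binding doesn't need magnesium or calcium.

Next comes competition from serum proteins. Dilute to 10 to 20% serum, add 0.1 mg/mL tRNA and 0.05% Tween 20, and match your binding buffer's salts. Less likely, thrombopoietin is being cleaved, which protease inhibitors should reduce.

To separate these, incubate aptamer beads in unspiked serum for two hours, wash well, then pull down thrombopoietin from buffer alongside untreated beads. If capture is normal, the aptamer survived and the problem is competition or target loss. If it fails, heat some beads at 95°C in formamide with EDTA and run a urea gel. Missing or shortened aptamer indicates nucleases, while intact aptamer suggests fouled beads. Also blot diluted spiked serum at zero and two hours to check the target, if your spike is high enough to see.

Always load the aptamer onto the beads before adding serum, so free biotin can't compete. If recovery stays poor, try an antibody pulldown to confirm that the target is recoverable.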